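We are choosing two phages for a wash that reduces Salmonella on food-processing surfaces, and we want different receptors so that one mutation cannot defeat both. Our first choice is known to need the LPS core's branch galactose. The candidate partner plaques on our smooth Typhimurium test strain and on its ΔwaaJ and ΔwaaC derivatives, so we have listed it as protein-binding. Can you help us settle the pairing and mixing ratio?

Before choosing a ratio, check whether both phages need the same sugar. Your truncated strains also lack O-antigen, so the candidate might infect them through a protein that is inaccessible on your smooth targets. Plate it on ΔwaaB, after confirming a normal O-antigen ladder, and on the complemented mutant. Measure adsorption as 1 − (supernatant titre / cell-free control titre) across the panel, including hosts that give plaques. If ΔwaaB is resistant and complementation reverses this, one mutation defeats both phages, so choose another partner. If it stays sensitive, that particular shared weakness is excluded.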